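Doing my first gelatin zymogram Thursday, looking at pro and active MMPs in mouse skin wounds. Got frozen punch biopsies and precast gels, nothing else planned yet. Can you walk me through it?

You'll extract the protein, run it unreduced and unheated, then let the enzymes digest the gelatin overnight, so expect results on Friday. Before Thursday, check that your gels contain gelatin, and find nonreducing SDS sample buffer, running buffer, Triton X-100, developing buffer and Coomassie. Get a positive control too, such as recombinant MMP-2 and MMP-9 or HT1080 conditioned medium, and include unwounded skin if you have it.

Skin is tough, so pulverise the biopsies under liquid nitrogen, then homogenise in about 10 µL per mg of cold 50 mM Tris pH 7.5, 150 mM NaCl and 1% Triton. Use EDTA-free protease inhibitors, because MMPs need zinc and calcium. Spin at 12,000 g for 15 minutes at 4°C, measure the supernatant by BCA and freeze spare aliquots and the pellets.

Mix 10 to 20 µg with sample buffer and leave it for ten minutes at room temperature. For this first gel, also load one wound sample at 2, 5 and 10 µg, since MMP-9 saturates easily. Run at 125 V for about 90 minutes, leaving a gap beside the ladder, which may contain reducing agent.

Wash the gel twice for 30 minutes in 2.5% Triton to remove the SDS. Equilibrate for 30 minutes in developing buffer (50 mM Tris pH 7.5, 200 mM NaCl, 5 mM calcium chloride), then incubate in fresh buffer for about 18 hours at 37°C. Develop duplicate lanes separately with 20 mM EDTA, which should abolish MMP bands. Stain for an hour in 0.5% Coomassie R-250 in 40% methanol and 10% acetic acid, then destain in the same solvent until clear bands appear.

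Mouse pro-MMP-9 runs near 105 kDa, above the human 92 kDa form, with its active form around 95. Pro-MMP-2 and active MMP-2 run near 72 and 62. Proforms show because SDS unmasks them, and TIMPs dissociate, so the bands don't measure net activity in the wound. If they're faint, develop the next gel for up to 48 hours.

If active bands are still missing, that alone doesn't rule out activation, since a cleaved form can sometimes stay with the insoluble matrix. This may not apply to your samples, so check by extracting a pellet in nonreducing SDS sample buffer, unheated, and running it beside its supernatant.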